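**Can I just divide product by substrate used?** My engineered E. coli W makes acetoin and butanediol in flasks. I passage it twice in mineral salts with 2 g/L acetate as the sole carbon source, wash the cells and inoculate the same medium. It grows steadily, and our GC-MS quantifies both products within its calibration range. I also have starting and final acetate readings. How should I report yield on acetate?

**Best answer.** Diols accumulate from whatever usable carbon the cells receive. When that includes several grams per liter of yeast extract, the extract can account for nearly all the product, and the medium needs replacing. Your washed cells receive only acetate and already grow on it, so there is no supplement contribution to remove and no reason to reformulate.

Go ahead and divide. Add the increases in acetoin and butanediol, in g/L, and divide by the decrease in acetate, in g/L. Report the mean and spread across independent flasks.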